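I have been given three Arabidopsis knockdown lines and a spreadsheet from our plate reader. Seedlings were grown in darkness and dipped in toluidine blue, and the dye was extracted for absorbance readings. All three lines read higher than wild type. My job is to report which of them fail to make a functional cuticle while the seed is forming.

These readings describe tissue that has already germinated and elongated. A cuticle could work in the seed and fail afterwards, perhaps under the strain of growth, and no gain in instrument precision would reveal that. I need to stain the embryos themselves.

Their age will matter most. Wild type only starts shutting out dye around mid torpedo, well after its cuticle looks continuous. I'll tag flowers and stain a wild-type age series to find when embryos fill the seed and exclude dye but have not dried. Then I'll check that each knockdown has reached that stage.

I'll dissect plenty, put uninjured ones in baskets, immerse them for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and rinse five times in tap water. The reader would need separate validation for embryos, so I'll score the frequency and extent of staining from photographs, alongside undyed controls.

Lines whose embryos stain more than wild type go down as having an embryonic defect. For any others, I'll report a probable later failure.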